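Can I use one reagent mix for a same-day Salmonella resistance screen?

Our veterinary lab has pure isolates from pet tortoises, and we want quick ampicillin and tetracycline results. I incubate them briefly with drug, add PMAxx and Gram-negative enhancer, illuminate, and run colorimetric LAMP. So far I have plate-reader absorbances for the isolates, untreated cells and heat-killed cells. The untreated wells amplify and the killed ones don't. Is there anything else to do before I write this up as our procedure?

Best answer: Those absorbances arise because PMAxx enters permeable cells and, once illuminated, stops their DNA from amplifying. Permeable cells can still be alive. In E. coli, ampicillin followed by dye and enhancer can erase a resistant strain's signal. Drug-free cells tolerate the enhancer, so your controls would miss that false susceptibility. Tetracycline poses the reverse risk, since susceptible cells can look resistant without enhancer.

The evidence is narrow even in E. coli, and these settings aren't established for Salmonella. Use them as a starting point for each drug separately.

1. Get known resistant and susceptible Salmonella strains. Prepare each with and without drug, and divide into no dye, dye alone, and dye plus 1× enhancer. Add heat-killed and no-template controls.
2. Expose about 10^7 CFU/mL for 30 minutes at 37°C to a final 16 µg/mL ampicillin or 8 µg/mL tetracycline.
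3. Give the dye tubes 25 µM PMAxx for 10 minutes in darkness, then illuminate for 10 minutes on ice.
4. After LAMP, convert absorbances to (sample − blank)/(no-template control − blank). Anything above the no-template mean plus two standard deviations, on that scale, is positive.
5. Choose the condition where the exposed resistant strain stays near its live signal and the exposed susceptible strain goes negative. This is the step that matters most. E. coli suggests dye alone for ampicillin and enhancer for tetracycline, but let your strains decide.
6. Verify by qPCR, with ΔCt = Ct with dye − Ct without dye. Exposed resistant cells should match live ones, and susceptible cells should score higher.
7. Put both exposed strains on every plate. If either fails, record "indeterminate," repeat under corrected conditions, and confirm by broth microdilution. Do the same for any ampicillin negatives you already have.

Keep all calls presumptive until you have validated them against microdilution locally.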